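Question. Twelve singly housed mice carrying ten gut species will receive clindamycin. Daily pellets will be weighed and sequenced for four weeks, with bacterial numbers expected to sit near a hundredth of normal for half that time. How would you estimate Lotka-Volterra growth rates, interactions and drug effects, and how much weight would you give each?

Model answer. Sequencing yields proportions, and fitting their log-ratios treats a changing quantity, total load, as constant. Whatever a model wrongly fixes, its free parameters must make up for. Geneticists who impose one range expansion on DNA shaped by two can pass their fit test, yet obtain conflicting dates for sites with one history.

Here load multiplies only the interactions, so they seem most exposed. Yet the limited mouse evidence says that growth rates can lose all agreement with an absolute-abundance fit, probably because, as intercepts, they absorb the missing load effect. A slow grower could be reported as fast. Interactions agree fairly well, and drug effects best.

I would measure totals by qPCR, divide by their overall mean and calculate the variance. Near or above 1 is the warning sign, and this design should give about 1. I would therefore leave log-ratio growth rates uninterpreted, fit both versions by ridge regression, subtract the reference taxon's parameters from the absolute fit, and correlate each parameter class separately.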